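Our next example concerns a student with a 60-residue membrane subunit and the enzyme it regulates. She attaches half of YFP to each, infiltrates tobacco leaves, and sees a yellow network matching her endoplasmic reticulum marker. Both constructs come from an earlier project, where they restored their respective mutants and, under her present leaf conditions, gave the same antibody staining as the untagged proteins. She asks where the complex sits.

A quick answer from one pairing can leave out an entire organelle. Think about the sizes involved. The YFP pieces weigh roughly 18 and 9 kDa, so even the lighter one outweighs this subunit. Either can cover a targeting signal, and the complex will still shine wherever it ends up. When nobody knows how the fusions behave, we therefore exchange the pieces, view both versions with each marker, move the tag to the other end, and vary the dose.

Now, what do we know about her constructs? They do the jobs of the native proteins, and under these very conditions they go where the untagged proteins go. The possibility that a tag has misdirected them has already been checked by independent means, so more cloning would add little.

She should carry on with the pair she has. She runs her negative and single-fluorophore controls, images living cells on day three, and measures overlap with the marker across three experiments. If that overlap holds, her first reading stands, and she places the complex at the endoplasmic reticulum.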